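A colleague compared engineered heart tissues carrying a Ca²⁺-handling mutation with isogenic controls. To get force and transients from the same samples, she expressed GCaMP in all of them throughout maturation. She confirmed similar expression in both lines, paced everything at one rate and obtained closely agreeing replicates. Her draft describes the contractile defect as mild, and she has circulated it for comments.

The word "mild" holds only for tissues expressing GCaMP. The sensor buffers Ca²⁺ and may partly treat the mutant while slightly impairing controls, potentially concealing over half the gap. Neither similar expression nor close replicates prevents this. The evidence is narrow, so test it directly.

Divide new batches of both lines among no virus, empty vector and GCaMP. Report 1 − (mean mutant force / mean control force) from the virus-free tissues. Then compare GCaMP with empty vector within each genotype to see whether mutants gain force, controls lose it, or both.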